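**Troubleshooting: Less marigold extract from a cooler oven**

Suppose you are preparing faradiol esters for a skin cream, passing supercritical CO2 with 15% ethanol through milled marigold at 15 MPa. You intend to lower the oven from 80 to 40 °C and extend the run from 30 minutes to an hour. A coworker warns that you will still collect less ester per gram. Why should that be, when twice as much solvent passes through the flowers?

**What happens.** Under these conditions, cooling lowers the level at which the ester yield plateaus. Expect the second half hour to add only about a tenth and leave the gap open.

**Cause.** The reason is unsettled. The plant matrix may limit how much ester is released under each condition. Alternatively, the remainder may diffuse out so slowly that the yields would converge only after many hours. Either way, once the curve is flat, a modest extension buys little.

**Check.** Results differ between labs, and weaker conditions sometimes keep extracting until they nearly catch up. Measure the curve for your own flowers.

1. Mix 1 g of powder with 1 g of diatomaceous earth and pack a 5 mL vessel. Use a fresh portion of the same batch for each run.
2. Extract at 15 MPa and 3 mL/min total flow with 15% ethanol, once at each temperature.
3. Change collectors at 5, 10, 20, 30 and 45 minutes, finishing at 60.
4. Assay the fractions chromatographically against a calibration curve. Light-scattering detectors respond nonlinearly, so convert peak areas to amounts before adding them.
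5. Plot cumulative ester per gram against time. Look chiefly at whether the 40 °C curve flattens below the 80 °C yield. The hot curve cannot tell you when the cool extraction is finished.
6. If you also want to save ethanol, repeat at 5% at both temperatures. The settings interact, and for these esters the cut costs far more at 80 °C than at 40 °C.

**Action.** Extra time is worth considering only if the cool curve is still rising and its late fractions repay the time and solvent. For these esters, expect it to flatten low. When it does, return to 80 °C with 15% ethanol and stop collecting where that curve levels off.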